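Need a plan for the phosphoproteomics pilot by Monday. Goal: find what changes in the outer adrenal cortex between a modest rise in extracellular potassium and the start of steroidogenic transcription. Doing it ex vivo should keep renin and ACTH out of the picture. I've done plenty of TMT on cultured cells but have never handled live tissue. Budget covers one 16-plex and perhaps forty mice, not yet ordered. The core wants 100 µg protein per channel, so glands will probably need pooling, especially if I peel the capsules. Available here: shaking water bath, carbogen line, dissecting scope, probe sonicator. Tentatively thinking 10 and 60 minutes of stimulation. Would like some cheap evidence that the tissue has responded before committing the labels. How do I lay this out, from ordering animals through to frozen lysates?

I'd run basal and raised potassium at 10 and 60 minutes, with four independent pools each. Order forty C57BL/6 mice, 8 to 10 weeks old, and acclimate them for a week. Get all females: their adrenals are larger, and isolated male tissue may not induce Cyp11b2 after a modest potassium rise.

Use eight to rehearse and check yield and response. That leaves four glands per channel, and peels may fall short of 100 µg. If so, ask whether the core accepts less, or drop to one time point. Halved glands yield more but dilute the glomerulosa signal.

Process eight mice per day, spreading glands across all four conditions. Trim fat, nick each gland and squeeze out the core, keeping the capsule with its attached glomerulosa. Rest for 60 minutes in carbogenated Krebs bicarbonate with glucose, calcium and 3 mM potassium at 37°C, then transfer to 3 or 5 mM potassium, balancing with NaCl.

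In the rehearsal, look for Nr4a1 and Nr4a2 induction at 60 minutes by qPCR, and roughly doubled Cyp11b2 at 90. If the response is weak, try 8 mM or an overnight potassium-deficient diet, which may lower baseline expression, though its benefit is untested. Save medium from every real incubation for aldosterone ELISA, and label only once the 60-minute pairs show a response.

To stop, blot and snap-freeze within seconds. Sonicate cold in about 100 µL of fresh 8 M urea, 50 mM HEPES with phosphatase and protease inhibitors, clarify, take a BCA aliquot and store at −80°C. Keep BSA out of the incubation, since carryover inflates apparent yield.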